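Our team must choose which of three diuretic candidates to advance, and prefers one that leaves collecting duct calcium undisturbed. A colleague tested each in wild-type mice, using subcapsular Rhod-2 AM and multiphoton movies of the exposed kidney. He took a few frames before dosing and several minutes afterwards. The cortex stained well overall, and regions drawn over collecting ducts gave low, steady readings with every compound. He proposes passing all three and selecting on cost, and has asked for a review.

Most people would first try to strengthen the low readings by adding sulfinpyrazone to stop dye export. That does not rescue collecting duct loading from under the capsule. This route stains proximal tubules while leaving the ducts almost unlabelled, probably through poor access. An active compound and an inactive one would both give steady readings, so none of the candidates has passed yet.

The selection should wait for a repeat with dye delivered by micropuncture.

1. Immobilise the exteriorised kidney and inject a filterable green tracer intravenously. The surface segments that fill late are distal.
2. Prepare about 100–200 µM Rhod-2 AM in saline from a DMSO stock. Using a sharp glass tip a few micrometres wide, infuse it slowly into distal tubules or the adjoining interstitium at several sites. Go deeper if the capsule blisters.
3. Withdraw and allow about half an hour for de-esterification.
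4. Recognise ducts by their branches and cobblestone lining. Require preserved flow and cytoplasm distinctly brighter than in uninjected tissue, rejecting injured cells and mitochondrial speckling.
5. Film at about 1 Hz, giving the baseline as much time as the treatment. Untreated cells can spike to around triple their resting fluorescence, so a few initial frames could lead us to reject a good candidate.
6. Express background-subtracted signals as F/F₀, with F₀ measured between spikes. Compare each compound's changes in mean signal and spike frequency with vehicle, using mice as replicates.
7. Measure luminal diameter throughout, because any diuretic might raise calcium through flow alone.
8. End with local ATP, and accept a negative result only from cells that respond to it.

Do not rank candidates by the fraction of cells responding, which probably reflects uneven loading. Support for this delivery route is qualitative and long recordings are unvalidated, so first check labelling and stability over the full assay duration.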